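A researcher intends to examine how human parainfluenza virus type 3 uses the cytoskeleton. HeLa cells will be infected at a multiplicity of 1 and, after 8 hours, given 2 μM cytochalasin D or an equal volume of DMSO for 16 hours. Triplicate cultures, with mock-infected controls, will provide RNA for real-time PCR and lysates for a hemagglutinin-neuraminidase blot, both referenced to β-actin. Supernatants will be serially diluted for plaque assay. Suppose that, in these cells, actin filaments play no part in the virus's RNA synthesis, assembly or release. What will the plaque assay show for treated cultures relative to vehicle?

Let's follow what ends up in the supernatant. The virus has eight hours to enter before we add the drug, so the first round of infection is the same in both arms. We are told that RNA synthesis, assembly and release do not need actin filaments, so any difference in titre has to arise indirectly.

Could we lose producing cells or later rounds of infection? Cytochalasin D will round up HeLa cells and block cytokinesis, but at 2 μM for 16 hours most should remain alive and making protein. At a multiplicity of 1, about 37% escape the first round, and the drug might affect their later infection. However, those cells would be infected late and have little time to release progeny by 24 hours. Most of our harvest comes from the first round, so these effects should be modest.

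Could drug carried over in the supernatant disturb the plaque monolayer? Undiluted, it might. But we would expect to count plaques at dilutions of roughly a thousandfold or more, where 2 μM has become 2 nM or less, before any further dilution by the overlay. That is too little to matter.

We should also consider the β-actin reference. Cytochalasin D can increase actin transcription through the MRTF and serum response factor pathway, which could make normalised viral RNA look lower, with probably a smaller effect on the blot. That justifies another reference transcript and total protein normalisation, but it cannot affect plaque counts, which are expressed per millilitre.

So we expect treated and vehicle cultures to give about the same titre, within ordinary plaque assay variation, and the mock cultures to give no plaques. This should hold even if the treated cells look strikingly different or their actin-normalised viral signals fall.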